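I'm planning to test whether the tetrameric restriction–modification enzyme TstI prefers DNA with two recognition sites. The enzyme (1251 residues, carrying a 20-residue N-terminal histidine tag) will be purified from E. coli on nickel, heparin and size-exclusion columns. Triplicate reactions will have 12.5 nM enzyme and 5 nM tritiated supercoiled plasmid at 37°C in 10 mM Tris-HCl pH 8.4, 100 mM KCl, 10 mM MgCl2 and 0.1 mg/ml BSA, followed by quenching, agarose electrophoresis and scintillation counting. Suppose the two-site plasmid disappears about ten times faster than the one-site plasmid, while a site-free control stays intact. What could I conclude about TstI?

My first thought is that two sites offer twice as many targets, so the two-site plasmid should disappear faster even if each site is cut independently. That gives about twofold, though, leaving a roughly fivefold advantage per site. Contaminating nuclease can't reasonably supply the difference, since the site-free control survives.

Could the second site simply be a better substrate? Flanking sequence can affect cleavage, but that site would need to be about nine times as reactive as the first. This seems unlikely with comparable flanks, and matching them would remove the concern.

I also wonder about the enzyme excess. If 12.5 nM refers to tetramers, it exceeds the 10 nM of sites on the two-site plasmid, so separate tetramers could occupy both sites and hinder bridging. But that would shrink the preference, and a tenfold difference shows that it hasn't abolished it.

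I would conclude that TstI, as purified and under these conditions, cleaves supercoiled DNA with two sites substantially faster than target number alone explains. The likeliest mechanism is that the tetramer works best when it bridges two sites, which is easier within one plasmid than between two. The slow one-site reaction could reflect either bridging between molecules or weak activity at a lone site. Substrate loss reports only the first cut, so it doesn't establish that both sites are cleaved together. For that, I would follow the nicked, linear and doubly cut products on the same gels.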